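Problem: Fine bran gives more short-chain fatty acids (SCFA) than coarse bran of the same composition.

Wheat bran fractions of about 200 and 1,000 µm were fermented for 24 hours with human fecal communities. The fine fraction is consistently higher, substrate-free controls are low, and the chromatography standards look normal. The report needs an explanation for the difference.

Likely causes: Fine bran may be easier to digest, but particles can also modestly raise SCFA without supplying food. The expected order is fine particles, then coarse particles, then none, even after a day in 5% glucose. A substrate-free control lacks both food and particles, so it cannot separate these causes.

Procedure:

1. Put 20 mg of each bran fraction into 2 mL of minimal medium with 0.05% glucose. Keep a control without bran.
2. Wash inert beads of 200 and 1,000 µm, and dispense each size at several masses, such as 0, 20, 100 and 500 mg per tube.
3. Supply identical soluble carbon to the bead tubes and their particle-free controls. This is essential, because unfed cultures make too little SCFA to show a physical effect. Run one series at 5% glucose and another at a concentration giving about the bran's yield.
4. Inoculate all conditions at 1% from overnight cultures of the same five or more donors. Incubate anaerobically for 24 hours at 37°C, then measure SCFA.
5. Fit SCFA ~ bead size + bead mass + (1 | donor) for each series. Look for SCFA rising with mass and falling with diameter.
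6. Check for alkali leaching from glass, which can mimic that pattern. Measure pH in sterile and inoculated tubes, and try a second bead material.
7. Calculate bead area as 6 × mass / (density × diameter). Compare the fine-minus-coarse differences for beads and bran at similar area. Never subtract a 500 mg bead effect directly from a 20 mg bran effect.

Interpretation: A bead difference at comparable area suggests that nutrient access is only part of the explanation. Any subtraction is rough, since shape, surface chemistry and carbon supply differ.

Limits: Laboratories disagree about this effect, so measure it locally. Its mechanism is unproven, and the yield, area and leaching checks are untested precautions. The ordering does not apply to stool measurements.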